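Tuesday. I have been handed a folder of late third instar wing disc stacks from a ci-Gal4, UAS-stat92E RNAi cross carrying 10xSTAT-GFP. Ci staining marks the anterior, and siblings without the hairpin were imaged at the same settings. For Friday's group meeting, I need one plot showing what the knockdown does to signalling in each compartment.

A quick anterior-to-posterior ratio would overstate the knockdown and miss a posterior increase. Stat92E activity keeps upd expression down, so depleted cells should oversupply ligand to their responsive neighbours, possibly enough to turn notum into wing.

I will subtract background and divide each compartment's GFP by the mean for the same compartment in the siblings. I expect the anterior below normal and the posterior above it, by an amount I must measure. If we want undisturbed neighbours, I will propose truncated Dome, which traps Upd while blocking the pathway.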